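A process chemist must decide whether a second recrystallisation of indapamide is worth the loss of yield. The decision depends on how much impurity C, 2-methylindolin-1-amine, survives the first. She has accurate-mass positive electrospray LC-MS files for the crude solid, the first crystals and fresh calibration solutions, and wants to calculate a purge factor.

The purge factor is the impurity level before crystallisation divided by the level afterwards, so a missed residue makes removal look complete. Protonation gives m/z 149.1073, but this readily oxidised amine can mostly lose two hydrogens, or 2.01565 Da, before detection. She should therefore integrate 147.0917, treating 149.1073 as optional support.

Any 2-methylindol-1-amine already present gives the identical ion formula, so only the peak at the amine standard's retention time belongs in the ratio. Because oxidation may vary, she should confirm the ion choice and response by spiking both solids before dividing.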